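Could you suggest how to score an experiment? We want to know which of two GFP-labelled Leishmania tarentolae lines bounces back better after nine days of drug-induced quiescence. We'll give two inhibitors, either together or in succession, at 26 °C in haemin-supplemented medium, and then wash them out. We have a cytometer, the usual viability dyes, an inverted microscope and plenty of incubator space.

Your question concerns what cells will go on to do, while your quickest measurements describe how they look now. Markers can outlast an ability, or appear without it, so counting them tends to overpromise. Pancreatic progenitors made from stem cells can carry both standard identity markers yet yield few insulin-making cells, possibly because their patterning is altered.

GFP and dye exclusion would be your identity markers. They show retained protein and an intact membrane, and could lead you to favour a line that stays arrested.

In L. donovani, drug-exposed quiescent cells can keep both signs yet mostly fail to regrow, so that staining ranks lines opposite to recovery. The reason is unknown, and your species needs its own test. Set up independent cultures for each line and each schedule, including single-drug controls. After washing, look weekly for motile, multiplying cells. Compare the fractions regrown at three weeks, with binomial intervals, and confirm that positives survive passage. Keep the negatives for at least five weeks, and report them as not regrown by that day.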